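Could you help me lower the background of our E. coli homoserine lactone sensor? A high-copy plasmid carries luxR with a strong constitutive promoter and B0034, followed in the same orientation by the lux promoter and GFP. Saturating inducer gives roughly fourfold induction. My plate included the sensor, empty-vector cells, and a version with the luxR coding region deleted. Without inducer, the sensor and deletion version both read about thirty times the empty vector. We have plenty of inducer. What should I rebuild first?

Start with the DNA upstream of GFP. A heavily expressed LuxR-type activator can cause leak by activating without ligand, and in that case very weak translation is the remedy. But that kind of leak disappears when the activator is removed. Your deletion is just as bright as the sensor, so the background comes from elsewhere, most likely readthrough or the reporter promoter itself.

1. Sequence the region between luxR and GFP. Look for a missing or damaged terminator and for changes in the lux promoter.

2. In the deletion plasmid, remove the lux promoter while keeping GFP and its ribosome-binding site. Fluorescence that persists points to transcription from upstream. Fluorescence that vanishes points to the promoter fragment.

3. If transcription comes from upstream, put a strong double terminator just before the lux promoter in the complete sensor. You can also reverse the luxR cassette so that its promoter faces away from GFP.

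4. If the promoter fragment is responsible, trim unnecessary flanking DNA or try lux promoter variants with lower basal activity, preserving the LuxR binding site. Hold both genes' ribosome-binding sites constant so that you can interpret the change.

5. Grow the new and original sensors in replicate across a full inducer series, including zero. Subtract the medium blank, divide fluorescence by optical density, and subtract the corresponding empty-vector value.

6. Fit S = b + (a − b)c^h/(EC50^h + c^h), where c is inducer concentration, b is baseline, a is the plateau, EC50 is the half-maximal concentration and h is the Hill coefficient. Inspect a as well as b, since a quieter promoter may also have a lower maximum.

7. Keep the construct with the best S(c)/b at your working dose and enough brightness for your assay. If its baseline is indistinguishable from autofluorescence, report the ratio as a lower bound based on your detection limit.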